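An assay overstates its target when it responds to other things that the blank lacks.

Consider attaching dye to virus-like particles. Membrane vesicles in the same preparation can capture most of it. A control omitting the coupling reagent labels neither population, so subtracting it leaves the vesicles' contribution intact.

Or consider adding fucose to plant-made sugar chains and scoring success as lost binding by a probe. Some enzymes also yield many chains without the sugar that the probe recognises. Both assays count bystanders as product.

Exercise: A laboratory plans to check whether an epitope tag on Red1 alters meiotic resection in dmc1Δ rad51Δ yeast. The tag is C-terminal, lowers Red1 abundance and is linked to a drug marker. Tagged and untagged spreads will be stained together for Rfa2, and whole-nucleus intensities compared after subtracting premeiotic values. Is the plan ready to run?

Solution: The plan assigns everything above a blank to one source, so any contributor missing from that blank will inflate the answer. Resected DNA matches the labelled particles or finished chains. The bystanders are large RPA clumps in DAPI-poor regions, which premeiotic cells may lack. Because clumps increase as Red1 declines, the tag could be blamed for more resection than it causes.

The plan needs revising, because total Rfa2 does not reliably report resected DNA. Add tagged and untagged rad50S strains, which make breaks and clumps but do not resect. Set clump cutoffs from their images, using large area and low DAPI, and apply them blind. Report clumps separately from chromosomal foci and tracks, checking that the corrected rad50S signal nears baseline. Decide whether the tag changes tract length by hotspot Southern blot.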